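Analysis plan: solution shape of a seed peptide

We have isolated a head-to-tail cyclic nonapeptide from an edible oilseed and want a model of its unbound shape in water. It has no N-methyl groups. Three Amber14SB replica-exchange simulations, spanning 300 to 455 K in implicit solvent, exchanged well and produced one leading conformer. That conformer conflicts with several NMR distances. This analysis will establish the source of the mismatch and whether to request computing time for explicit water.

Attributing the mismatch to solvent now would mistake reproducibility for equilibrium. A ring may change shape only when adjacent ψ angles turn together, and identical protocols can all fail at that barrier. Our priority is therefore to vary the protocol.

Diagnosis will come first.

1. We will identify the φ, ψ and ω angles separating the leading conformer from its competitors and follow them through continuous replicas. Missing or one-way transitions will mean that populations are unequilibrated.
2. We will raise the top temperature until crossings recur, with force field and solvent unchanged. A fall in the conformer's 300 K population will implicate trapping.
3. In separate runs, we will switch to simulated tempering and put Amber96 ψ parameters into Amber14SB.

We will fault the energy model only if the conformer stays dominant despite reversible crossings.

The structure will come from pooled protocols, since spurious basins tend to differ among them while the native one reappears.

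4. Amber96 and Amber14SB will each be run in generalized Born solvent by replica exchange (eight replicas, 1 μs each) and simulated tempering (10 μs, 300–500 K).
5. We will drop the first 10% and retain the 300 K frames.
6. Within and between protocols, each RMSD histogram P will be compared with the mean Q using JSD = ½KL(P‖M) + ½KL(Q‖M), where M = (P+Q)/2 and KL is relative entropy. Agreement will mean a value below 0.05. We will also examine F = −kT ln(density) over RMSD and radius of gyration.
7. We will merge equal frame counts per protocol, align backbones, retain the coordinate principal components covering 80% of the variance, and cluster with HDBSCAN. The largest cluster's centroid will be our model.

Support for this approach comes mostly from rigid, designed peptides, so we will check the model against our NMR distances. Pooled fractions will not be reported as equilibrium probabilities. Explicit water is deferred because it can cost up to a hundredfold more without a dependable gain.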